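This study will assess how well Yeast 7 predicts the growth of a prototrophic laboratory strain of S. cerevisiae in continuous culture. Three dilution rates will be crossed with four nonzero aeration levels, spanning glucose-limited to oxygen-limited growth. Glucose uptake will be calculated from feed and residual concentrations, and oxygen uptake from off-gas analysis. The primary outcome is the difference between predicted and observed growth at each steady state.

We will maximize growth with glucose (r_1714) and oxygen (r_1992) exchanges fixed at their measured, negative values and r_1117 bounded at (0, 0). Uptake constraints alone are insufficient, because this unsupported mitochondrial aspartate transport step enables a loop that exaggerates growth at high glucose-to-oxygen ratios. Residuals will be plotted against that ratio, alongside those from the unedited model.

Any remaining overprediction restricted to high ratios will prompt a search for loops, using the solution with the least total absolute flux at optimal growth. ATP maintenance will stay unchanged until those loops have been reviewed.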